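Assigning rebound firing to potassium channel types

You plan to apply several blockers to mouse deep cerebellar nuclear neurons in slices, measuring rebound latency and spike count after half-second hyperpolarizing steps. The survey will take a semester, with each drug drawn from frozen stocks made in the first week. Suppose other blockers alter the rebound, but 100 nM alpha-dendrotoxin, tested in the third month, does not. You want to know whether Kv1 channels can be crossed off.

**Possible cause.** Block may be incomplete. Dendrotoxin stored frozen appears to weaken over weeks in this preparation, even when made up as directed. Responses to the other drugs say nothing about its activity, and adding cells cannot correct for weak stock.

**Check.** Test the stored aliquots against freshly dissolved toxin, ideally of the same lot, on spike threshold in putative principal neurons. Use several cells per stock in interleaved slices, giving 100 nM for about ten minutes through the same perfusion system. Threshold normally drops by only about 4 mV on average, so a reduced response is easy to overlook. Block fast synaptic transmission, restore interspike voltage with steady current, and average at least 50 spikes before and during application. Consistently smaller shifts with stored toxin indicate weakening.

**Action.** If the stock is weaker or used up, first try repeating the rebound recordings with fresh toxin, which may still show no effect. Group future dendrotoxin recordings within about four weeks of dissolving it. Cross off dendrotoxin-sensitive channels once toxin that gives a full threshold shift leaves the rebound unchanged within tight confidence limits.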